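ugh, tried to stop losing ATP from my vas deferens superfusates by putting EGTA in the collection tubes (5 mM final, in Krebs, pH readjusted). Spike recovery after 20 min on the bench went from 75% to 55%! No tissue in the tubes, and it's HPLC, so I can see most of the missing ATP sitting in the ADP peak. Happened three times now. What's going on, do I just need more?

No, more EGTA is unlikely to help. Switch to EDTA. EGTA removes the calcium from Krebs but leaves most of the magnesium free, and the vas deferens releases soluble nucleotidases, especially during nerve stimulation, so you can have active enzyme in the tube without tissue.

With released nucleotidases, removing calcium while leaving magnesium can speed ATP breakdown and block ADP breakdown, so ATP falls faster and ADP piles up. That's my best bet here, but it doesn't hold in every preparation, so check it in yours. EGTA could also be removing an inhibitory trace metal such as zinc.

For the next attempt, split one pool of superfusate, apply the treatments below, then spike and measure at zero and 20 minutes:

1. Keep untreated and EGTA portions as your references. Spike a second pair with ADP instead of ATP to see whether EGTA also blocks its breakdown.
2. Add EDTA to 10 mM final, comfortably above the roughly 3.7 mM calcium plus magnesium in Krebs. Check the pH after mixing, since chelation releases protons. Good recovery here points to magnesium dependence and gives you your fix.
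3. Heat a portion at 95 °C for five minutes and cool it before spiking. Protection here but not with EDTA means you need to denature the enzyme.
4. Run fresh Krebs with your EGTA. ATP should be stable, and any loss points to a contaminated stock or buffer.

For real samples, collect into ice-cold tubes already containing EDTA, then run them promptly from a cooled autosampler or freeze at −80 °C. Put the same EDTA in your standards, since it can affect the chromatography and any derivatization.

If EDTA isn't enough, collect into cold perchloric acid at about 0.4 M final, spin, promptly neutralize with potassium carbonate and spin out the precipitate. Don't leave ATP sitting in the acid.

Your existing runs may still be useful. Since most of the missing ATP appears as ADP, the molar sum of ATP, ADP, AMP and adenosine should still estimate total purine release, although ATP alone will read low and ADP high, especially with EGTA.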